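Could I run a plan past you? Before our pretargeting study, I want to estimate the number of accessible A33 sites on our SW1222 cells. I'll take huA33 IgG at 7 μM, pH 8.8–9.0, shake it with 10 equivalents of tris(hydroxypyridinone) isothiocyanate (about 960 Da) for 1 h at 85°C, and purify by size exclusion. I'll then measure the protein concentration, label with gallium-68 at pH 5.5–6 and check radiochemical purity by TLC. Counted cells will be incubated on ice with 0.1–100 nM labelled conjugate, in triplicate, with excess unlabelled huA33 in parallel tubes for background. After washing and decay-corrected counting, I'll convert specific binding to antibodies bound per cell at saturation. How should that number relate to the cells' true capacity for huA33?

The step that worries me is the hour at 85°C. IgG domains generally unfold between roughly 60 and 85°C, and holding them there at pH 9 promotes irreversible aggregation and disulfide scrambling. Little functional huA33 is likely to survive. Size exclusion may remove aggregates, but neither protein concentration nor TLC reports on folding, and the chelator will still bind gallium, so your checks could look fine.

The chelator could also modify a lysine near the binding site. However, ten equivalents usually attach only a few chelators among roughly 80 to 90 lysines, so this is minor beside the heating.

A modest inactive fraction would mainly raise the apparent Kd while leaving the true plateau intact. With nearly all the antibody inactive, though, even 100 nM is unlikely to saturate the cells, and sticky denatured protein will raise the background.

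Your number will most likely fall far below the true capacity, with binding barely different between blocked and unblocked tubes and no reliable plateau. Remake the conjugate at room temperature to 37°C, allowing longer if needed. Then confirm that it is monomeric and measure its immunoreactive fraction with excess SW1222 cells before running the saturation assay.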